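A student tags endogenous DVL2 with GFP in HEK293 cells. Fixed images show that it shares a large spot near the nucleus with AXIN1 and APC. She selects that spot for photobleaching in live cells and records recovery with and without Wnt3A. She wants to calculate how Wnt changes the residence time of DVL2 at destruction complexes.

**Why might her curves mislead despite endogenous tagging?**

The line's adenoviral E1B-55k can aggregate all three proteins, typically in one 1–4 µm body. She may be measuring exchange with that aggregate.

**Does its location settle the matter?**

No, and observations differ between labs. She should fix the recorded cells, stain E1B-55k, and analyze spots overlapping its filled 3D outline separately.

**What would support a general conclusion?**

The Wnt effect should hold after verified E1B-55k depletion with two independent siRNAs, and in an unrelated line that never expressed it.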